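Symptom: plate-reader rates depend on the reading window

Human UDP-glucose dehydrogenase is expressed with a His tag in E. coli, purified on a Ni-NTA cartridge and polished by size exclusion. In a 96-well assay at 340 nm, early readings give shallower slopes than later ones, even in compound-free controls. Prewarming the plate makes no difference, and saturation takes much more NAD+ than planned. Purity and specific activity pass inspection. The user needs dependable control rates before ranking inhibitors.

**Likely cause.** Roughly three quarters of the subunits in such preparations carry UDP-4-keto-xylose from the host. This inhibitor holds the hexamer in its inactive form and survives high salt, dialysis and size exclusion. It produces the lag and raises apparent Km values, especially for NAD+. Gels cannot detect it, and maximal turnover hardly changes. Choosing a later reading window leaves it in the assay.

**Remedy.** Repeat the purification, using 50 mM Na/K phosphate, pH 7.8, wherever phosphate is specified.

1. Wash the loaded cartridge to baseline with phosphate containing 300 mM NaCl and 5 mM imidazole, then phosphate with 1 M NaCl, then phosphate with 10% glycerol.
2. **Remove the inhibitor with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.** Continue until the nucleotide peak at 260 nm has passed. Preparing 20 column volumes is a reasonable first guess. Omit glycerol, which complexes borate and lowers the pH.
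3. Check the wash fractions for lost protein. The procedure is established on cobalt resin, and transfer to Ni-NTA is expected but less certain.
4. Elute with phosphate containing 300 mM imidazole, and dialyze thoroughly.

**Confirmation.**

1. Scan an imidazole-free aliquot at about 7 mg/mL. Boil it for one minute, cool, centrifuge and scan the supernatant.
2. Normalize absorbances to 1 cm. Calculate nucleotide molarity as supernatant A262 / 9,820, and subunit molarity as (original A280 − supernatant A280) / 50,600. Their ratio should be near zero. If it is not, lengthen the borate wash.
3. Assay 100 nM enzyme with 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. Use stopped flow if possible, because plate handling can hide a short lag. There should be no lag, and a five-minute preincubation with 1 µM UDP-xylose should bring one back.

Redetermine both Km values before choosing substrate concentrations for the screen.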